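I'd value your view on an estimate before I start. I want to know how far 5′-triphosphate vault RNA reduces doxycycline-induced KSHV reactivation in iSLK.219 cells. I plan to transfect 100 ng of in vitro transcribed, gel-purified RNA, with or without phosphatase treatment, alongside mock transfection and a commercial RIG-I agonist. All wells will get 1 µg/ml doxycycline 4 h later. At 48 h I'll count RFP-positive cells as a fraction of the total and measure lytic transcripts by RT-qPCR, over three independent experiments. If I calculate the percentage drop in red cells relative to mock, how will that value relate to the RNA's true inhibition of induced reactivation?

Your percentage drop should be a good estimate of the true inhibition, within experimental scatter. Use 100 × (1 − red fraction with RNA ÷ red fraction with mock) for each experiment.

I did wonder whether the RNA could itself trigger lytic entry, adding red cells and making you underestimate inhibition. To matter, it would have to do so on a scale approaching doxycycline induction. But iSLK.219 cells are tightly latent, typically with roughly 1% or fewer red cells uninduced, whereas doxycycline drives RTA directly and usually turns tens of percent red. RIG-I and interferon signalling also tend to suppress the lytic programme, and mock wells share the stress of the transfection reagent. As a rough illustration, even an extra half percent of red cells against 30% in mock would shift your estimate by under two percentage points.

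So take the value as inhibition of reactivation at 48 h. Lytic transcripts should fall too, though not necessarily by the same proportion, and the phosphatase-treated RNA will show how much depends on the triphosphate.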